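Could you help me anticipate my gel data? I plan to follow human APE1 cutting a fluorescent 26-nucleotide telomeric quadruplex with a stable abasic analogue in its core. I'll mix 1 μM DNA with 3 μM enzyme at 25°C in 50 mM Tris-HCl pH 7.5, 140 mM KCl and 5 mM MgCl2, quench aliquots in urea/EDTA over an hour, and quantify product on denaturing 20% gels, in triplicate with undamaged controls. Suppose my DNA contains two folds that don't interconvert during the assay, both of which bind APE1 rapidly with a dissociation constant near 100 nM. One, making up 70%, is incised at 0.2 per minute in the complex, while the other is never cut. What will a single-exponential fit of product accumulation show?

If the fit misled you despite clean undamaged controls, I would first suspect the amount of active enzyme, which those controls cannot report. The uncut fold binds APE1 and could starve the reactive one. However, all your DNA together can hold only about 1 μM enzyme at one site per molecule, leaving about 2 μM free. That is twenty times the dissociation constant, so both folds are about 95% bound. Even with only half the enzyme competent to bind, occupancy would be about 86%. No turnover is needed, so slow product release doesn't matter either.

The other candidate is a leaky quench, which would inflate early points. Chelation and denaturation should act within seconds, provided EDTA comfortably exceeds the magnesium, and that is negligible for a reaction taking minutes.

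You should therefore see a clean single exponential with an observed rate of about 0.19 per minute and a plateau near 70% of total DNA. The half-time will be about 3.6 minutes, with the reaction essentially complete by 20 to 25 minutes. The resistant fold lowers the amplitude without adding a second phase. Let the plateau float in the fit, and take several points within the first five minutes.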